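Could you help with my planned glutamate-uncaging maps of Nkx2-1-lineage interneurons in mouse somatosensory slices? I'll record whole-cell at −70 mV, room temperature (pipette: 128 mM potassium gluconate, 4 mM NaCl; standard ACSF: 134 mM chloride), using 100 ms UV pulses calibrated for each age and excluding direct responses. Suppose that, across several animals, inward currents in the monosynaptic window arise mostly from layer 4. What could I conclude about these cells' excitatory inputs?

Uncaging maps rely on inward currents being glutamatergic and on stimulated neurons firing only near the flash. Both assumptions deserve a look when the method is applied to interneurons at different ages.

Glutamate will also fire GABAergic cells, and GABA is often depolarising in immature tissue. Whole-cell recording, however, largely imposes the pipette's chloride concentration. With 4 mM inside and 134 mM outside, the chloride equilibrium potential is roughly −90 mV, so chloride currents at −70 mV are outward. Bicarbonate permeability makes the GABA-A reversal somewhat less negative, and an uncorrected junction potential would put the cell near −84 mV. Even then, the driving force would be only several millivolts either way, against 70 mV or more for AMPA receptors. Inhibitory conductances would have to be roughly ten times larger, and concentrated in layer 4, to create the pattern. Miscounted GABA currents are therefore an unlikely explanation.

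A 100 ms pulse could also blur the map or recruit polysynaptic pathways, especially as excitability changes during development. Calibration at each age addresses this by establishing where and when presynaptic cells fire, while the monosynaptic window and exclusion of direct responses remove the main remaining contaminants. Residual blur could shift some input across a laminar border, but is unlikely to manufacture a dominant layer across animals. Inputs very close to the recorded cell may be undercounted where direct responses obscure them.

The supported conclusion is that, at the ages and positions sampled, these Nkx2-1-lineage interneurons receive most of their mapped local excitatory input from layer 4 neurons, through glutamatergic connections that are most likely monosynaptic. This describes connections preserved in the slice. It does not rank them against thalamic or other long-range inputs, whose cell bodies the flashes do not reach.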